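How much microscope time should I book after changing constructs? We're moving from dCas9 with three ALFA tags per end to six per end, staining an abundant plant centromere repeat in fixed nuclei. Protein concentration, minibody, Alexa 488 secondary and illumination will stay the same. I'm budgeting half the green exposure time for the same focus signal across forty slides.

You're assuming that twice the binding sites means twice the light. That can fail with very short arrays, where detectors possibly crowd each other, and with very long ones, which may hamper the carrier protein. For ALFA-tagged dCas9, three adjacent tags are no brighter than one, and twelve per end label more weakly than six, with more background.

Those failures lie at the extremes, and your totals are six and twelve. With your antibodies and type of target, brightness is almost proportional from three to twelve tags, with or without short linkers. Six per end really do give about twice the signal of three. Budget half the green exposure as planned, with your usual time for focusing and other channels.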